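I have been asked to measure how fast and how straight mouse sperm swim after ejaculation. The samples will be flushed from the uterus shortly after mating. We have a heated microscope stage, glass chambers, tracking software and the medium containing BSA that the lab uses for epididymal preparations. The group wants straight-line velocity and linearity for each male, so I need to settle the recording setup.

Most people would borrow the epididymal protocol, trusting albumin to keep cells off the glass. Yet roughly three quarters of fresh ejaculated sperm stick by their heads despite BSA. Their tails keep beating, so my software could count them as slow swimmers.

I need a nonadhesive surface. I will try dipping slides and coverslips in molten 0.5–1% agarose and drying them. That coating needs validation, so I will split a fresh ejaculate between coated and bare chambers, looking for about 10% attachment or less with unimpaired beating. Then I can measure unattached tracks.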